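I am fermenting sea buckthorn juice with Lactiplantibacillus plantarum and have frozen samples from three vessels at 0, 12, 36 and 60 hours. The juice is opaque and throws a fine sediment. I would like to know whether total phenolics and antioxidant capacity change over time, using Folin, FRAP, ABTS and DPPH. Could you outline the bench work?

Your readings will arise from compounds reacting with a colour reagent. Some are dissolved, while others stay with fine pulp even after sonication. The pulp scatters light and must go before measurement, but taking it out before the reaction discards its contribution. Fermentation can change that contribution, distorting the trend itself. So react first and filter last.

1. Combine 1 mL of mixed juice with 4 mL of ethanol and sonicate for 30 minutes.
2. Vortex whenever you dilute or sample the extract, so the fines come along.
3. Carry each assay through its full incubation while cloudy. Space the tubes out to allow for slow filtering.
4. Pass each finished reaction through 0.22 μm Nylon 66 and read without delay, using 760 nm for Folin.
5. Put calibrants and reagent blanks through identical steps. Folin gallic acid equivalents are dilution factor × (blank-corrected absorbance − intercept) / slope, counting the fivefold extraction dilution.

If you clear first, expect Folin to read about a fifth to a third low, with sizeable losses in FRAP and ABTS and smaller ones in DPPH. High-speed centrifugation is no remedy, and the loss varies too much for a constant correction.

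These expectations rest on limited evidence, so assay your 0 and 60 hour extracts both ways. The percentage shortfall is 100 × (1 − result cleared before / result cleared after). Check that two dilutions agree, and include a filtered sample blank lacking colour reagent. Compare filtered with unfiltered reacted standards too, because dye binding would inflate ABTS and DPPH activity.

Should the workload force you to clear first, use a gentle spin and filtration for every sample, and label the results as the clarified fraction. Either way, Folin also detects this berry's ascorbate, so a rise need not be wholly phenolic.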